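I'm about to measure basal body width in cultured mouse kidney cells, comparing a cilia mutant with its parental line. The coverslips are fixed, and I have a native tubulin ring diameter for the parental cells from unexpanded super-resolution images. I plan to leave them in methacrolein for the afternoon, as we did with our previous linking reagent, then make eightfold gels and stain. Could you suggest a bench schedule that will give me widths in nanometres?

The most important change is to cut that afternoon to 7–10 minutes. Basal bodies are dense centriolar structures, and long methacrolein treatment limits their expansion, probably through overfixation. Even 20 minutes can take about 15% off their diameter. After hours, the gel still swells eightfold while they reach roughly fivefold, making your calculated widths about 40% too low.

Run the parental cells first.

1. Have PBS ready, then add 0.1% (v/v) methacrolein at 37 °C and set a timer for eight minutes. Do this before gelation, since combining the two can leave tubulin staining patchy.
2. Draw off the reagent at once and give three 5-minute PBS washes.
3. Cast in PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS, and 0.15% TEMED. Allow 1 hour at 37 °C.
4. Heat the gels at 85 °C for 90 minutes in 200 mM SDS, 200 mM NaCl, and 50 mM Tris at pH 6.8.
5. Wash, expand, immunolabel, and expand again. Record final gel width divided by cast width.
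6. Measure around 20 end-on basal bodies at the same height. Divide their mean by your native diameter, using the same tubulin marker. This local factor should equal the gel factor.
7. Confirm that the staining is unbroken and that two concentric markers keep their native diameter ratio.

If the factors differ, anchor separate coverslips for 3, 7, 10, and 20 minutes, because insufficient anchoring also gives small rings. Adjust denaturation only afterwards, aiming for agreement with the gel rather than maximum size.

The evidence for this timing is thin and comes from centrioles, so the parental check matters for your cells and fixative. Once it passes, process both lines with identical timing and the same acrylate batch, and divide each width by its own gel's factor.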